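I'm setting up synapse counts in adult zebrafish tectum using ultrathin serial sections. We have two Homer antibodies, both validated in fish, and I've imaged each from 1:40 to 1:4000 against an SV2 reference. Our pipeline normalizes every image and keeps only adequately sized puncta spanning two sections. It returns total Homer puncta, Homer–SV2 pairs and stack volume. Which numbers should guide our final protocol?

Let pairs per volume determine the dilution, and let pairs per Homer punctum determine the antibody. For each reagent, find the range where pair density remains near its maximum. Then take the reagent with the larger paired proportion and work within its range.

Don't wait for that proportion to crash before deciding you have diluted too far. Pipelines like yours lose unpaired spots as well, so 1:4000 might appear equally clean while finding severalfold fewer synapses. I'm extrapolating from a little mouse work, so confirm both trends in your fish.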